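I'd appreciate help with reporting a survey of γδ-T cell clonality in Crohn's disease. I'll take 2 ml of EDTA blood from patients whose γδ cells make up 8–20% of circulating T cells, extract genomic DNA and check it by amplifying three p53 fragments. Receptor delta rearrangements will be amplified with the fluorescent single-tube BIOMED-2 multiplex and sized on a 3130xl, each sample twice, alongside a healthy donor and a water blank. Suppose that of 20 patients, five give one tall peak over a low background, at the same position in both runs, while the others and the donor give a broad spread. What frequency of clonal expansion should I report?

If your five positives were wrong despite good p53 products, a clean blank and a polyclonal donor, the likeliest unseen step would be sizing, since the instrument reads length and cannot tell whether a peak contains one sequence or many. Unrelated rearrangements certainly share lengths, but that is what builds the ordinary spread of peaks. To produce one tall peak over a low background, a large share of independent junctions would have to converge on a single length. Delta junctions vary especially widely in length because they can use multiple D segments, with trimming and nucleotide addition at each join. That convergence is unlikely, and the broad profiles in your other samples show that the assay displays this diversity.

Going back another step, p53 amplification shows that the DNA is intact, but not that enough delta templates entered the reaction. A handful of templates can give a false dominant peak. Here, though, 100 ng of DNA represents roughly 15,000 cells, and if about a fifth are T cells, your patients would contribute roughly 250 to 600 γδ cells per reaction. Chance dominance is unlikely at that input, and would not be expected to recur at the same position in both runs.

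I would report a dominant clonal TCR delta rearrangement in 5 of 20 patients, or 25% (exact 95% confidence interval about 9–49%), defined as a reproducible dominant peak on BIOMED-2 fragment analysis. State that this applies to Crohn's patients whose γδ cells make up 8–20% of circulating T cells. Sequencing would identify the clones, but you don't need it to report that figure. Since γδ expansions also occur in healthy adults, the result does not itself imply lymphoma or show that Crohn's disease caused them.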